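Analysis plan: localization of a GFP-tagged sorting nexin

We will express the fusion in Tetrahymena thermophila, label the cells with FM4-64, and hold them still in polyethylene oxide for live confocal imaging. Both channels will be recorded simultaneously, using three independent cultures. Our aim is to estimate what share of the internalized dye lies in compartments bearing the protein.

Healthy appearance in transmitted light will not suffice for inclusion. Mounted cells can develop apparent multivesicular phagosomes that collect FM4-64 and could be scored as endosomes. These become commoner as slides age, especially in polyethylene oxide, so we will image promptly and remount often.

With GFP hidden, we will focus through each cell in the dye channel, looking for phagosome-sized bodies enclosing smaller vesicles. Only cells with few or none, under a cutoff fixed beforehand, will be captured and quantified. We will report rejections and plot overlap against time since mounting to check for remaining bias.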